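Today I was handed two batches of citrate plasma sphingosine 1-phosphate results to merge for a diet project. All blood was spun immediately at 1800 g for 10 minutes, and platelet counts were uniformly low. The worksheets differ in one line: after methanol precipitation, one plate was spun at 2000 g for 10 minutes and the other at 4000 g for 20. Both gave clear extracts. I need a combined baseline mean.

Would those extra minutes and force matter? They could if the tubes held whole blood. Once platelets are cleared, a prolonged hard spin can read slightly above a moderate one, perhaps because squeezed erythrocytes release S1P. Reports conflict, so in that case I would check with counts and split draws.

Here, though, the difference came after methanol precipitation, when there were no intact cells to squeeze. The blood itself was handled identically. I will review the ordinary batch controls, merge the results and calculate the mean with no centrifugation factor.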